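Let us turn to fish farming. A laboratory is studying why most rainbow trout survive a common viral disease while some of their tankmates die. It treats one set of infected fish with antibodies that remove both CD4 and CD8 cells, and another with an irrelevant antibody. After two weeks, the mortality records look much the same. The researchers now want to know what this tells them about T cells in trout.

A quick verdict of "T cells don't matter" would mistake a net effect for the absence of any effect. Animals can tolerate losing both subsets better than losing just one. From the outset, then, you need four treatments in replicated tanks: control, CD4 removal, CD8 removal, and both. Follow weight through recovery and measure late tissue virus too, because surviving does not mean clearing the infection. Would trout show this reversal? We cannot assume so, since it comes from one immunodeficient mouse model and others disagree. You find out by comparing those outcomes across all four treatments.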